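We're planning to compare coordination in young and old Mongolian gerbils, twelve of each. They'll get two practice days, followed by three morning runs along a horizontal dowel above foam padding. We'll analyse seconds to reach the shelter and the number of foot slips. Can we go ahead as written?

Your scores describe getting there, with nothing on technique, and a fault can vanish whenever a second mechanism achieves the same end. Lamin proteins that assemble poorly, for instance, can still sit correctly at the edge of the nucleus because a lipid anchor holds them there.

For an unsteady gerbil, clasping the dowel could be that anchor, leading you to underestimate the decline with age. Mice with slight deficits sometimes crawl across as fast as healthy ones walk. The mouse evidence is mixed and may not transfer, so see whether crawling actually costs your gerbils time on a given dowel.

Use several diameters, from easy to hard, as only the intermediate or thinnest may separate the ages. Film from the side and classify each run as walked, crawled or failed. After that, compare the proportion walked, times and slips on every dowel.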